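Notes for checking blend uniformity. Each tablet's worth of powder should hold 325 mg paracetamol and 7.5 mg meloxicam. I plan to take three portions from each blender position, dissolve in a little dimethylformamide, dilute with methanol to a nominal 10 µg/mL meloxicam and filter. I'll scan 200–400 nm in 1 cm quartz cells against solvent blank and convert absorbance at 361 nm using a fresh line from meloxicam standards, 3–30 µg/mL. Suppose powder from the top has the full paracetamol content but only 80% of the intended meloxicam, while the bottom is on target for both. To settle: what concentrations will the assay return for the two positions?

The ratio of paracetamol to meloxicam is about 43 to 1, so each solution will contain roughly 433 µg/mL paracetamol. That excess would matter if paracetamol absorbed appreciably at 361 nm, because it would add to both readings and partly hide the shortfall at the top. However, its main band in methanol lies near 249 nm, and its absorption has essentially ended by about 320 nm. The short-wavelength part of the scan will be off scale, but this does not affect the reading at 361 nm.

Meloxicam absorbs strongly there, giving roughly 0.4–0.5 absorbance units at these concentrations, and both samples fall well within the calibration range. Dilution is based on the nominal content, so the measured concentration will be proportional to the meloxicam actually present in each portion.

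Within ordinary sampling and measurement scatter, the assay will return about 8.0 µg/mL for the top and 10.0 µg/mL for the bottom. These correspond to 6.0 mg and 7.5 mg per tablet's worth of powder, correctly showing that the top is 20% low.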